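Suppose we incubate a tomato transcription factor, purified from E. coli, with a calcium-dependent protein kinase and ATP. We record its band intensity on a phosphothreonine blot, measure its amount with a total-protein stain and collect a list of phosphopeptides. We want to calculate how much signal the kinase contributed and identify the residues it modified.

Detection ignores when phosphate arrived. E. coli can detectably phosphorylate serine, threonine and tyrosine in eukaryotic proteins lacking kinase domains, although how commonly is uncertain.

Unsaturated signal is therefore S = M(B + K), where M is substrate amount, and B and K are the bacterial and kinase contributions per unit substrate. Without kinase, S₀ = M₀B. Hence K = S/M − S₀/M₀.

Cancelling B requires the same preparation in both tubes. Phosphatase treatment cannot guarantee B = 0. Accept K only when reproducible and dependent on ATP and active enzyme. By the same reasoning, map both samples and credit only sites that emerge or rise.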